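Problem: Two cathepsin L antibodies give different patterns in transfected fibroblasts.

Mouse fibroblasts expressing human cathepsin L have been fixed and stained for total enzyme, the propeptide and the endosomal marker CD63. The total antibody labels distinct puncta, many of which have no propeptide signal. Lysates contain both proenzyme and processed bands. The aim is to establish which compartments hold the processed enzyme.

The usual approach is to call every punctum without propeptide signal processed enzyme, citing the blot as support. This assumes that the propeptide antibody reaches its epitope everywhere. Denaturation exposes that epitope on a blot, but folding or a binding partner may conceal it in particular compartments of a fixed cell. Subtraction then inflates the processed pool, and the error could explain every punctum.

1. Obtain cells with proenzyme but no detectable processed bands on a reducing blot. The interpretation depends on this control. Parental or mock-transfected cells are candidates. Inhibitor-treated cells need the same verification, because cleavage can continue during treatment.
2. Stain control and experimental cells with both antibodies and for CD63, keeping preparation and imaging identical.
3. Sum each z-stack and outline each cell's cytoplasm without the nucleus. Score how punctate each stain is by its coefficient of variation, 100 × standard deviation / mean pixel intensity.
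4. Calculate each stain's Pearson's correlation with CD63 in three dimensions.
5. Compare the gap between antibodies across lines, using means from three or more independent cultures. If it persists in the control, it cannot identify processed enzyme. If it appears only where processing occurs, the assignment gains support.
6. Confirm any assignment with a blot of isolated vesicles or an antibody specific for the cleaved end.

If the control shows the mismatch, or none is available, state that the puncta contain cathepsin L without an accessible propeptide epitope. They could hold processed enzyme, masked proenzyme or both.

The evidence for masking is indirect and comes from another protein in one cell background. Processed enzyme could also lie below the blot's detection limit. Test for off-target staining in knockout cells, and check that both antibodies recognize the mouse and human proteins. A validated reagent that detects the cleaved form directly avoids this ambiguity.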